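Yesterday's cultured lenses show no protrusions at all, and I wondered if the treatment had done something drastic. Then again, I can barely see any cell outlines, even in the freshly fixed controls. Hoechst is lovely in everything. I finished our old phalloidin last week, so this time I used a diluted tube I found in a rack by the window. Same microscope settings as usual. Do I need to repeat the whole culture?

Probably not. The phalloidin has most likely gone off from sitting diluted in the light. Your fresh controls lost their outlines too, so you can't yet say anything about protrusions.

Wash the same lenses in PBS and restain overnight at 4°C in the dark, using fresh phalloidin at your usual dilution with 0.1 to 0.3% Triton. Borrow some if necessary, check that its fluorophore matches your settings, and try one control first. The rest can wait several days in PBS in the fridge.

If that control stays blank, check the laser channel with a known good slide, then check whether methanol got into the fixation, since it ruins phalloidin binding. Only damaged actin would mean repeating the culture.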